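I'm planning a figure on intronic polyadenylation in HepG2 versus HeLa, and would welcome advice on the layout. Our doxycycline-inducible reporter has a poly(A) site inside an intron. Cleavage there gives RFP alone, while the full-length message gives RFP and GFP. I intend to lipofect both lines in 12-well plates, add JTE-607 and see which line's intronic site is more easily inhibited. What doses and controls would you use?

Integrate the reporter with piggyBac before you add any drug. HepG2 responds more strongly than HeLa to JTE-607, and an integrated intronic reporter shows this plainly. After transient lipofection much of that contrast disappears, possibly through overloading of the processing machinery. The drug still shifts the signal within each line, so the experiment would look healthy while understating the very difference you want.

Co-transfect a transposon version of the reporter with transposase, supplying rtTA and hygromycin resistance. A day later, you can begin selection at 400 µg/mL hygromycin B and continue for four days or more beside cells given no transposase. Build several independent pools per line, together with controls missing the intronic site.

Induce with 2 µg/mL doxycycline plus 0, 0.1, 1 or 10 µM JTE-607. At 24 hours, record log2(RFP/GFP) in live cells with both colours, and plot each pool's fall from its own untreated value. Confirm which line responds more by RT-qPCR of endogenous intronic and full-length isoforms. Build the figure from the stable pools, with that RNA check beside them.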